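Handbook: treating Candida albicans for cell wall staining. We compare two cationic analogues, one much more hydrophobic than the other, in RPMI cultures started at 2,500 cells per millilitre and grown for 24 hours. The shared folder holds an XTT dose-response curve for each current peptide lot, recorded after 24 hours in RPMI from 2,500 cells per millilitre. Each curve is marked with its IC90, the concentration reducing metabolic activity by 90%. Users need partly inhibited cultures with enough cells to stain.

Use the same fraction of each recorded IC90. Extra care is needed when potency comes from short killing assays in low-salt buffer, because analogues can respond very differently to the move into medium. One may need tens of times more peptide and another no more at all. Our curves already match the staining cultures in medium, density and duration, so there is nothing to convert.

1. Take each peptide's IC90 from the folder. Any effect of the salt in RPMI is already included in that number.

2. Dose at one quarter to one half of it. This is a starting range intended to stress the cells while allowing growth.

3. Look at that part of the curve, and lower the dose if it would leave too few cells. Curves differ in steepness.

4. Grow an untreated control alongside, because partial inhibition can only be judged against normal growth.

5. At harvest, confirm substantial but reduced growth and mostly intact membranes, since dead cells can stain misleadingly. Then stain as usual.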